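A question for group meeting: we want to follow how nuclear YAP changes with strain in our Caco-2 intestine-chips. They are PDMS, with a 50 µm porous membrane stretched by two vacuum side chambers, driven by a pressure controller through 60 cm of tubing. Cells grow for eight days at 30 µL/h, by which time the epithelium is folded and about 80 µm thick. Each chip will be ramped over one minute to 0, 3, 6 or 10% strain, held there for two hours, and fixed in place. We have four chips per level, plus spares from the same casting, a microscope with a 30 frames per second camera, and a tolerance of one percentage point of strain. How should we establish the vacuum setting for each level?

The simplest route is to measure membrane strain against vacuum in empty spares, so I'd ask what could stop that curve from transferring to your cultured chips.

The epithelium is thicker than the membrane, which sounds worrying, but resistance to stretch depends on modulus times thickness. Taking typical values of 1 MPa for PDMS and 1 to 10 kPa for the cells, the membrane contributes about 50 N/m and the epithelium 0.08 to 0.8 N/m. Even if pores halve the membrane's stiffness, the cells add at most about 3%, which shifts 10% strain by roughly 0.3 percentage points. That is within your tolerance. The folded tissue would also obscure the pores, so empty chips should give you the cleaner measurement.

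Next is timing. With fast stretching, tubing resistance and chamber volume would reduce the delivered amplitude, and the camera could miss the peak. With very long holds, creep and leakage become the concerns. Your one-minute ramp is far slower than the expected pneumatic response through 60 cm of ordinary tubing, and still images are enough at the plateau. Over two hours, cured PDMS should creep little, while the controller compensates for gas permeating the walls. Flow at 30 µL/h should produce negligible pressure beside the applied vacuum.

Wall and membrane dimensions do affect the curve, which rules out borrowing a published setting, but spares from the same casting should represent yours well. The folds may mean that individual cells experience different strains from the membrane. That matters when you interpret YAP, but the quantity you can set reproducibly is applied membrane strain.

I'd therefore calibrate on about three cell-free spares, filled with medium at 37°C and connected through the same controller and tubing. Step up the vacuum, let each step settle, and measure the change in distance between widely separated pores along the stretch direction in the region you will image for YAP. Read the settings for 3, 6 and 10% from the averaged curve, leaving the controls at zero vacuum, and confirm that the spares agree within one percentage point at the top setting. I'm confident that this static calibration is sufficient.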